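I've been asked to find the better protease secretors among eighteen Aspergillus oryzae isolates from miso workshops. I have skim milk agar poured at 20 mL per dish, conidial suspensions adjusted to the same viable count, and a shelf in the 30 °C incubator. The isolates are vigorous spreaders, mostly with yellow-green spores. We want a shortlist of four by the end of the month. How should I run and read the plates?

Unequal inoculum is the usual objection to a spot assay, but the matched viable counts take care of that.

What bothers me more is that the thing making the signal will be growing into the space where I have to read it. Anything that does this can bury its own evidence as fast as it produces it, so what remains visible reflects its speed as well as its output.

My signal is cleared milk, and the mycelium can cover it as it forms. Straight from the incubator, a strong secretor that also runs fast could show a thin rim or none, and I'd leave it off the list. Could I look on day one or two instead? The colonies would be smaller, but so little enzyme would have accumulated that I might still have nothing to measure.

I need to stop the fungus and let the enzyme carry on. Refrigeration does that for A. oryzae, since secreted protease keeps diffusing and digesting slowly after the colony has essentially stopped.

So I'll spot about 1,000 conidia on replicate plates, grow them for three days at 30 °C, mark the edges, and hold them at 4 °C for seven days, bagged against drying. These isolates are new to me, so a pilot comes first, to check that they stay at their marks, a known producer clears beyond its edge, and blank agar stays opaque. Then all eighteen get one schedule. On day ten I'll record colony and clearing diameters, take half the difference as halo width, and confirm the leading candidates with supernatant assays.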